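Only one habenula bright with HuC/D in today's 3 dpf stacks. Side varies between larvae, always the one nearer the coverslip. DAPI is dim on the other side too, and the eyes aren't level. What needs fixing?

Your mounting needs fixing, because the larvae are rolled. The lower habenula is imaged through more tissue, and possibly past eye pigment, so both HuC/D and DAPI lose signal. Real asymmetry wouldn't follow the coverslip.

- Remount in 1 to 1.2% low-melting agarose with the dorsal head against the glass, which means on their backs in a glass-bottomed dish for an inverted microscope.
- Do two or three at a time, nudging with a hair loop until the agarose grips. Both eyes should come into focus together.
- Check DAPI before each stack. The tops of both habenulae should appear within about 5 to 10 µm of each other. Otherwise, remount.
- Set exposure just below saturation on the brighter side and scan through the bottom of both.

If they keep rolling, use an agarose mould with narrow troughs. If level larvae still fade with depth, clear through graded glycerol to about 75% and use a matching objective if available. Melanophores can also cast shadows, so raise future batches in 0.003% PTU from about 24 hpf or bleach before staining.

Don't use today's stacks for left versus right intensity or volume, even normalised to DAPI. If you still have the larvae, free them and reimage without restaining. Expect some true asymmetry once they're level, with the left habenula usually a little larger.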